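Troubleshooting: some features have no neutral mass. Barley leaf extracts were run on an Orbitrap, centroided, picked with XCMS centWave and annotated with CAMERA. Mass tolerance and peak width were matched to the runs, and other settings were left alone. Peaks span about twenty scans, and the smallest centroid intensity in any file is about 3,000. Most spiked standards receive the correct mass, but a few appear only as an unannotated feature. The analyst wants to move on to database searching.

Adducts and fragments are often much weaker than the protonated ion, and CAMERA needs two related ions to infer a mass. Where reported intensities are small, as in centroided TripleTOF files, centWave's default prefilter can remove these companions by demanding three scans of at least 100. Here every centroid is far above 100, so that threshold removes nothing. Keep the default and proceed with the search. Some unannotated features are normal, so carry them as tentative [M+H]+ ions, subtract 1.0073 from their m/z, and verify the matches that matter against standards.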